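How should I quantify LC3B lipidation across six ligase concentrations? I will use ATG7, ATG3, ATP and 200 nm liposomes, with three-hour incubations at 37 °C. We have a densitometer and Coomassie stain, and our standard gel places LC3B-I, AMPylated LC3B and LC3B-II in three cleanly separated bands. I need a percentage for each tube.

**Best answer:** Reading yield from a band's position goes wrong when a second species shares that position and swells the signal. In LC3B assays this can happen because ATG7 and ATP generate soluble AMPylated protein, which may run with LC3B-II and be scored as lipidated.

Your reactions can make that intermediate, but the error also requires overlap, and your gel separates it. Ordinary whole-reaction quantification is therefore adequate. Stop each reaction in sample buffer, run it on that gel, and measure the background-subtracted bands within the stain's linear range. Divide LC3B-II by the sum of all three bands and multiply by 100.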